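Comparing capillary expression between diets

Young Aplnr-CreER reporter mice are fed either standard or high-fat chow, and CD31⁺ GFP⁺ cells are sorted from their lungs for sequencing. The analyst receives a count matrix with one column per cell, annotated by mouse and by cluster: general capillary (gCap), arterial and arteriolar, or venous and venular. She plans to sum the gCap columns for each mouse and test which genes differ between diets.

The plan is sound. Carryover matters when this sort is sequenced in bulk, because the driver also labels a few percent of arterial and venous cells, some expressing capillary genes such as Gpihbp1. Their RNA then blends with gCap RNA, and additional validated gates may be needed. Here, each cell was profiled individually, and those populations occupy their own clusters outside the sum. No further sorting is required. Add the raw gCap counts within each animal, normalize for library size, and run a standard differential expression analysis with mice as replicates.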